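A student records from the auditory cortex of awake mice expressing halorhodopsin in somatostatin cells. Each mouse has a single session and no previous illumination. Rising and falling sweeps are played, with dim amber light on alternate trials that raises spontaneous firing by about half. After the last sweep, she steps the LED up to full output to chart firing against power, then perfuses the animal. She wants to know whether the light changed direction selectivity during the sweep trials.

The ordinary comparison of interleaved trials is appropriate here.

A series that reaches full power is a concern when it precedes the sensory measurements. Strong suppression of interneurons can abolish sound responses and leave awake cortex persistently bursty, so that later light-on and light-off trials both sample an altered circuit. That risk is unquantified, and labs report differing results with bright light. In this experiment, however, the series followed the last sweep, and no mouse was recorded again. It cannot have affected responses already collected.

For each unit, subtract each condition's own firing rate in the 200 ms before sound onset, and set negative responses to zero. Calculate |U − D|/(U + D), where U and D are the upward and downward responses, and compare the paired values, keeping units grouped by mouse. As in any recording, confirm that light-off activity was stable across the trials analyzed.

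A lower index under light indicates that somatostatin cells contribute to selectivity. An unchanged index carries the usual qualification that partial suppression can miss a contribution.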